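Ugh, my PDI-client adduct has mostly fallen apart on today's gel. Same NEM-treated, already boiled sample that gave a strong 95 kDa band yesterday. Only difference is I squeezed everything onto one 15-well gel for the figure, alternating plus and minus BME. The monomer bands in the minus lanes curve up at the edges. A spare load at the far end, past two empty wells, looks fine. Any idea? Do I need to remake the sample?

Your sample is almost certainly fine, and you shouldn't need to remake it. BME has diffused sideways from the reducing lanes and reduced the adduct in their neighbours. The intact spare load is the giveaway. The curved monomer bands fit too, because protein at the lane edges sees the most BME, loses its internal disulfides and runs more slowly.

For the figure, rerun it like this:

- Group the nonreducing samples on one side and the reducing samples on the other, with at least two spacer wells between them, or three if you have room.
- Fill the spacers with 1x nonreducing sample buffer to keep the lanes straight.
- Put the ladder on the reducing side, since many contain DTT.
- Use fresh running buffer, load the reducing samples last with fresh tips, and start promptly. Leave out any running buffer antioxidant.

There's no need to boil again. Just warm the sample to 37°C for a few minutes to redissolve the SDS, then spin it briefly.

If everything won't fit, use two gels with a ladder on each. If you really need alternating lanes, reduce aliquots of the minus sample with 10 mM DTT, cool, and quench with 50 mM NEM for 15 minutes before loading, so there is no free reductant left to spread.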